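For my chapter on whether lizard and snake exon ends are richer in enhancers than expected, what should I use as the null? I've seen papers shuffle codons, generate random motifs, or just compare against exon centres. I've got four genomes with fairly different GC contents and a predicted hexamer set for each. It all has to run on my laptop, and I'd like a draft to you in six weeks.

I'd use exon centres as the main baseline, comparing hits per hexamer window in long internal exons. Score roughly 50 bases at each end, omitting the three nearest the junction.

- Add 1,000 synonymous codon shuffles within each gene, preserving the protein, GC content and codon usage. This is conservative, since it discards enhancer signal carried by amino acid choice. Subsampling a few thousand genes keeps it laptop-sized.
- Add random motif sets matched for base composition to check that your hexamers are special.

Check your four sets before scanning, since a poor one can fake a species difference. Be wary of any that is C-rich and A-poor or whose codons favour amino acids avoided near that species' junctions. If one fails, use a common set that passes in all four.

Predict hexamers and test them on separate genes to avoid circularity, and compare species by observed over expected, bootstrapping genes. Get one genome working in week one, and leave the last two weeks for writing.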